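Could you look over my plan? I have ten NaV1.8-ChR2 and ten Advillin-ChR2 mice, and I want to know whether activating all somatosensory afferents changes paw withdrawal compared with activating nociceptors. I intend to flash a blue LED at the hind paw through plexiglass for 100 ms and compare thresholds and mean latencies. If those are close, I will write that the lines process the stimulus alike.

Close pulse results won't support that sentence. Under slowly rising light, NaV1.8-ChR2 mice withdraw early and consistently, while Advillin-ChR2 mice withdraw much later on some trials. That spread lies mostly within each animal, so a mean hides it.

Keep your pulses, mount the LED, and add seven 15 s ramps per mouse, ending the light at withdrawal and timing responses automatically. For each waveform, plot cumulative latencies and calculate each mouse's median and coefficient of variation (standard deviation divided by mean). Compare the lines on both measures, with ten values per line.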